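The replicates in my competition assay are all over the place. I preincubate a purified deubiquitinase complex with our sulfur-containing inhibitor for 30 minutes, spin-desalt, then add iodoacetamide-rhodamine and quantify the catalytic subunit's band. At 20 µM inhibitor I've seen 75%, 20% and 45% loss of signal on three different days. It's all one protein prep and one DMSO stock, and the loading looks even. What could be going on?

My best bet is that the inhibitor comes off after desalting. Some sulfur compounds form labile adducts such as disulfides, while iodoacetamide is irreversible, so small differences in timing or residual reductant change the apparent protection. Remove DTT or TCEP before adding inhibitor, add probe immediately after the spin, and quench after a fixed five minutes or so, while labelling is still linear.

Next is a changing inhibitor stock, especially if it is repeatedly thawed, although your numbers don't fall steadily if they're in date order. Check it by LC-MS and make single-use aliquots from powder. The third possibility is variable oxidation of the catalytic cysteine, leaving other cysteines to dominate the signal. Freshly reduce and desalt each protein aliquot, then check its activity.

One afternoon should separate these. Compare old and fresh inhibitor, adding probe 0, 15 and 60 minutes after desalting, with and without 1 mM DTT and with matched DMSO controls. Protection that decays indicates reversal, loss with DTT suggests a disulfide or oxidation, and a difference between stocks implicates the compound. Run duplicates through separate columns to catch inhibitor carryover, and check whether your earlier DMSO bands varied, which would point towards the protein.

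If it stays noisy, switch to ubiquitin-propargylamide or ubiquitin-AMC, which report on the active site rather than every exposed cysteine.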